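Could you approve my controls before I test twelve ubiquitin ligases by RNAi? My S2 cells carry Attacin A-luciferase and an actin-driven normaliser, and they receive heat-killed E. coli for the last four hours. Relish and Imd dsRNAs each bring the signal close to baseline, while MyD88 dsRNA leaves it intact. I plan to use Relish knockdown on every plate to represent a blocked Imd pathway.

Your readout is Attacin A induced by E. coli, a standard Imd response, so Relish is a suitable blocking control. Relish misleads when Spätzle drives a Drosomycin reporter in S2 cells, because that Toll response can need it without needing Imd. Labs differ on that finding, so check it locally if you ever adopt that assay.

Here, your Imd and MyD88 wells already support the usual reading. Go ahead, including stimulated and unstimulated GFP dsRNA wells on each plate. Divide reporter by normaliser, and express each ligase knockdown as a percentage of the stimulated GFP ratio.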